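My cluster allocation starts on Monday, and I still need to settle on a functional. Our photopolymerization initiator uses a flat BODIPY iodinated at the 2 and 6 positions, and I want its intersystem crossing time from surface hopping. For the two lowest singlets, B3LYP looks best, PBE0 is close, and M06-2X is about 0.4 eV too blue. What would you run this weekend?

Run ADC(2) and your candidates with enough singlets and triplets to reach both iodines' lone-pair (nπ*) states and the C–I σ* states, starting with ten each. Compare by orbital character, drop functionals that put them far too low, and include the strongly coupled ones in your trajectories.

Your low ππ* states have tiny mutual spin–orbit couplings, whereas their couplings to nπ* states can be a hundred times larger. B3LYP can fit bright singlets while sinking those charge-transfer partners by over 1 eV, overstating the mixing. If M06-2X places them well, accept its blue shift.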